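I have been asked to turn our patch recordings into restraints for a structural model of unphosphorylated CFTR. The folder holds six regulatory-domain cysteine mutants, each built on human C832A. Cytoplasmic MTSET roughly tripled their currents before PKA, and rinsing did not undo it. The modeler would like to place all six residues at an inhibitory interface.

What catches my eye is that everything tripled, which is about what C832A does without any added cysteine. These traces cannot even establish labeling at those positions. Responsive sites can rise ten- to twentyfold. I will record the parent identically, divide leak-subtracted current after MTSET by current in ATP alone, and consider restraints only where that ratio significantly exceeds the parent's. Labs disagree about this background, so I need my own measurement. MTSES would not settle matters, because just 50 µM can suppress the parent severely and permanently.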